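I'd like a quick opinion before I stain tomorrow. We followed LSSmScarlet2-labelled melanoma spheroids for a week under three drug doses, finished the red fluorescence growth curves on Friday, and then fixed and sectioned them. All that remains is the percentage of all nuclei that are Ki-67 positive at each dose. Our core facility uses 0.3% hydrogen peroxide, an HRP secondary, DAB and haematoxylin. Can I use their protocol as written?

Yes, use it as written. A peroxide block can wipe out LSSmScarlet2 fluorescence even at 0.3%, which matters when you still need that fluorescence after staining. Your red measurements were finished before fixation, and your Ki-67 score counts all nuclei regardless of the reporter. Keep the block, include a section without primary antibody, and develop every dose group for the same time. Then divide DAB-positive nuclei by total nuclei in each spheroid, multiply by 100, and compare the doses.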